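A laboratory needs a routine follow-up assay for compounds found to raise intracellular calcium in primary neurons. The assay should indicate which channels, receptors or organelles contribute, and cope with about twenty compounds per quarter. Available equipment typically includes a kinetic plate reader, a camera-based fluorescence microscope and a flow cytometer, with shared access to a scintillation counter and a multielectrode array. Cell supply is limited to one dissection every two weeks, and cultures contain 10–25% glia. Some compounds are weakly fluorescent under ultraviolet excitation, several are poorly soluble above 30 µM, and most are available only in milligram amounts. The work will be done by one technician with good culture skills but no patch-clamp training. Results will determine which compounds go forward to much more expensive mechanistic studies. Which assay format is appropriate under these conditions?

Use a pharmacological blocker panel on the kinetic plate reader, then confirm the leading compounds by microscopy. This gives one technician enough throughput while sparing cells and compound.

Plate 10,000–15,000 cells per well in coated 384-well plates and assay at about DIV 14 with 2 µM Cal-520 or Fluo-4, which avoid ultraviolet excitation. First run concentration curves up to 30 µM, keeping DMSO constant at 0.3% or less. Then test each compound near its EC80, or its highest soluble concentration, against these conditions:

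- Calcium-free buffer with 0.5 mM EGTA, applied just beforehand, tests for influx.
- Thapsigargin pretreatment (1 µM) tests for ER release.
- TTX (1 µM) reveals dependence on firing.
- D-AP5 (50 µM) and NBQX (10 µM), separately, test NMDA and AMPA/kainate receptors.
- Nimodipine (5 µM) tests L-type channels.
- YM-254890 (1 µM) tests Gq signalling.

Preincubate blockers for 10–20 minutes and use four wells per condition, with blocker-only controls and cell-free wells to check fluorescence. Verify the blocks with KCl, NMDA and DHPG. Ten compounds fit on two plates, or roughly eight million cells, so six dissections allow three independent runs per compound each quarter, with extra wells needed for the curves.

Express the response area relative to compound alone on the same plate. If TTX reduces it substantially, repeat the panel in TTX, because anything that quiets the network can otherwise look like a specific blocker. Even then, inhibition shows that a pathway contributes without identifying the binding target.

Before advancing a compound, repeat the key blockers at two or three compound concentrations, as the apparent source can shift with dose. Image it and finish with NMDA plus glycine to identify neurons, since glia could generate much of the well signal. Measure somata, neurites and the whole field separately, because a somatic rise can look entirely store-dependent despite NMDA receptor influx, probably in dendrites.

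Microscopy becomes the better primary format if cell yields are low or few cells respond. Reserve the multielectrode array for TTX-sensitive compounds. Flow cytometry requires damaging dissociation. Calcium-45 uptake adds radioactive handling but measures influx directly, so save it for leading compounds that seem to act only on stores, testing with and without NMDA receptor blockade.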